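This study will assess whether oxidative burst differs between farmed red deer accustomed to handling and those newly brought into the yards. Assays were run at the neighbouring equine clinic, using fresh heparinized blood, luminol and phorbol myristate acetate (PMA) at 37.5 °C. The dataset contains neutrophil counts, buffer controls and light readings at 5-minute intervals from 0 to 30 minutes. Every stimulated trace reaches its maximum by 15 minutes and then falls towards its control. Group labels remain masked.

The analysis will use the 30-minute recordings as collected. Longer runs are needed when light is still increasing at the cutoff, as expected in horse blood, which peaks at roughly 50–60 minutes with about 0.9 µM PMA and warrants at least 90 minutes. These samples come from deer, and both rise and decline were captured, so no extension is required. Readings will be divided by neutrophil count and modelled against handling group, time and their interaction, with a random intercept per animal and autoregressive errors.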